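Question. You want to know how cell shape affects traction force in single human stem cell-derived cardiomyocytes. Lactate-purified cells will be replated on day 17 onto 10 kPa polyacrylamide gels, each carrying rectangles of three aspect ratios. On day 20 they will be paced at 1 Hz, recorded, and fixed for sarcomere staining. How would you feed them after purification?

Model answer. Variation between gels will not confound shape, since every gel carries all three patterns.

A medium that suits cells at first may serve them badly later, but that cost needs time to emerge. Cardiomyocytes returned to glucose can be larger and stronger at day 20, then weaken and die sooner than those kept in lactate through day 40, especially on stiff gels. Laboratories disagree about this, so check it before any study lasting weeks.

These cells, however, are fixed on day 20, when glucose is adequate. Use standard glucose medium, add 5 µM Y-27632 and 5% KnockOut Serum Replacement at replating, remove both after 24 hours, and record as planned.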